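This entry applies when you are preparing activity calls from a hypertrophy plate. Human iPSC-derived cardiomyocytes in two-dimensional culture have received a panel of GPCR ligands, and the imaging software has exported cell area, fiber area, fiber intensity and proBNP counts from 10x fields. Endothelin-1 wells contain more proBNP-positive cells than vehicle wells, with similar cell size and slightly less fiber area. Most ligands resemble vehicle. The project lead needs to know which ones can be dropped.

A quick report would drop ligands that may be active, and might also reject a control that worked. Endothelin-1 can leave these cells the same size while detected fiber area falls by about a fifth and staining brightens by about a third. Milder agonists can double or even quintuple natriuretic peptide mRNA without registering in morphology or proBNP counts.

**Understand the cause.** The cells' flat, immature structure may explain the lack of growth. Separately, a stain that detects a powerful stimulus can be too insensitive for a moderate one. Rechecking only the visible hits will never recover those misses.

**Correct the calls.** The first step matters most.

1. Send every ligand to qPCR for both NPPA and NPPB, including those that resembled vehicle. Either gene may respond alone.
2. Expose cultures of day 30 or older to nontoxic doses for 24 hours without serum. In 96-well format, verify RNA yield beforehand.
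3. Run vehicle, a strong control (100 nM endothelin-1) and a moderate control (10 nM bryostatin-1) alongside them.
4. Normalize with ΔCq = target Cq − mean of the ACTB and 18S Cq values. Convert with fold change = 2^−(ΔCq treated − ΔCq vehicle).
5. Collapse technical replicates to one value per differentiation, and base confidence intervals on four or five differentiations where possible.
6. Derive the cutoff from vehicle variation, treating 1.5-fold as only a provisional choice.
7. Drop a ligand only when both controls have responded and neither gene's upper confidence limit reaches the cutoff. Repeat uncertain cases.

**Adjust the imaging.** Remove enlargement from the plate acceptance rules. Read perinuclear proBNP after 24 hours, the last three in brefeldin A, and read cytoskeletal intensity and area after 48. Allow images to eliminate ligands only if they consistently pick out the moderate control.

**Check your own system.** Support for this pattern is limited to one line grown on gelatin. A pilot with sparser or older cultures, longer dosing or confocal volumes may reveal growth, which higher transcripts alone cannot demonstrate.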